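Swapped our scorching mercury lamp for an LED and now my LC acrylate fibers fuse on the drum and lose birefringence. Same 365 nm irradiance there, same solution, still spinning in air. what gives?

Most likely you've lost the lamp's heat and the fibers are now undercured, so they flow together and relax. If your oligomer's glass transition is below room temperature, only crosslinking sets them. Cooling the drum is tempting, but moderate warmth can preserve both shape and alignment, probably by speeding cure and easing oxygen inhibition. It also drives off solvent. The other main suspect is losing the lamp's shorter wavelengths, which are strongly absorbed by many initiators and help outrun oxygen inhibition, which is severe in thin fibers.

First, bring the drum surface to about 50 °C with an infrared lamp kept clear of solvent vapor, leaving the chamber near room temperature. Stay below the uncured oligomer's clearing point. The benefit and best temperature are uncertain for your formulation, so compare short heated and unheated runs, checking fiber shape and birefringence after a dichloromethane wash. If warmth fixes it, keep the heating. If fibers land wet, help drying with lower flow or a longer gap.

Otherwise, purge the collection zone with nitrogen, aiming below 1% oxygen. If nitrogen fixes it, keep the purge. If you must stay in air, raise the intensity and try 1 to 2 wt% TPO or BAPO on solids, especially if you're using Irgacure 184 or 2959, which barely absorb at 365 nm. Shield that syringe from room light.

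Check the beam footprint too, using fluorescent white paper with the high voltage off. A narrow LED spot can match the irradiance at the drum while missing the jet and delivering much less total dose. In that case, add a second LED covering the last few centimeters of flight.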